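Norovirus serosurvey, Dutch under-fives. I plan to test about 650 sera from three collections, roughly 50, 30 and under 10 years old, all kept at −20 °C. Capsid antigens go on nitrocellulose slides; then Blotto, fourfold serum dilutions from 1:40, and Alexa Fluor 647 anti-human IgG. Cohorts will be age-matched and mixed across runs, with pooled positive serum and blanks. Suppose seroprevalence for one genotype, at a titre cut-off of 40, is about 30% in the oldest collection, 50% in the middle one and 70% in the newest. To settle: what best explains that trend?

Age-matching deals with the steep rise in exposure through early childhood, and mixing cohorts across runs keeps slide and day effects from following collection date.

Storage time does follow collection date, and antibody loss would push in the observed direction, so how much loss would be needed? If the true prevalence were 70% throughout, more than half of the oldest positives would have had to fall below 40. Infected children commonly have binding titres in the hundreds or thousands, so that means losing roughly 90% or more of the activity. IgG is very stable in frozen serum, and this assay only requires it to bind. Even a twofold loss is just half a dilution step and would reclassify only sera near the cut-off. That could trim the oldest estimate slightly, but it is not a credible source of a 40-point gap. The titres against the other capsid antigens will also show whether the old sera still react strongly.

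Chance is no explanation either. With a little over 200 sera per collection, assuming an even split, each estimate has a 95% interval of roughly ±6 to 7 points, well inside the 20-point steps.

The best explanation is a real increase in early childhood exposure. Over these decades, this genotype or its close antigenic relatives came to infect a larger share of Dutch children before the age of five.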